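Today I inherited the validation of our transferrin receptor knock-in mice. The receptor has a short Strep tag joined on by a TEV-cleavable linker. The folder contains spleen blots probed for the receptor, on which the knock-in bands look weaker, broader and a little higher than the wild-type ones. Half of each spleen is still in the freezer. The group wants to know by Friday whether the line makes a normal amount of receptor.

Normally I would compare band intensities after correcting for loading, but that assumes both forms are detected equally. A short tag can smear a band and create a convincing deficit, and wider boxes would not prove equal detection. I need the tag off.

I will lyse the remaining tissue without SDS, heat or cysteine-alkylating inhibitors, which inactivate TEV. Every lysate, wild type included, gets a protease aliquot and a mock aliquot. My pilot will use 1:50 TEV to protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. I will extend it until the receptor loses its tag signal and forms one band near wild type.

Then I can denature, run all four conditions together and probe the retained portion. I will normalize whole band regions to loading and calculate knock-in over wild-type means for each treatment, with confidence intervals across mice.

The cleaved ratio is my answer. Recovery to about one means an artifact, while a persistently low value suggests real loss. I will also check that TEV leaves wild-type signal unchanged and confirm by immunostaining.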